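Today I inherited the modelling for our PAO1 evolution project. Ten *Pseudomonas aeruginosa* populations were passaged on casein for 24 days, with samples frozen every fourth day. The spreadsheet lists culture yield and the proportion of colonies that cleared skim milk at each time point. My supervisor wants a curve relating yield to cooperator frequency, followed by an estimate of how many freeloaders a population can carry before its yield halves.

My threshold will only be as good as the cooperator counts. Milk mainly reports LasB, but living on casein also takes the aminopeptidase PaAP. An rpoS mutant makes a normal halo while using other cells' PaAP. If such mutants make up as much as a quarter of the later samples, I could badly underestimate the cheater load. I need to recount before fitting.

1. I'll revive the samples and test fresh colonies at 37°C beside wild-type, lasR and rpoS controls.
2. Each goes onto quarter-strength LB agar with 4% skim milk for 18 hours, M9 agar with 0.1% adenosine as sole carbon for 48 hours, and ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate (NAG) for 24 hours. Marginal growth is negative.
3. Triple positives are cooperators. Halo-positive, NAG-negative isolates are rpoS-type regardless of adenosine. Those positive only on NAG are lasR-type, and triple negatives are doubly deficient. I'll sum these three cheater classes, list isolates failing only adenosine as intermediates, and repeat other patterns.
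4. Doubtful isolates and some positives go into liquid NAG at OD600 0.05 for 18 hours. Wild type should exceed 1 and nulls stay below 0.1.
5. I'll grow representatives of every class, cooperators included, alone on casein for 24 hours, calculating m = ln(final CFU/initial CFU)/time. Then I'll compete marked versions against a cooperator at 1:99 for 24 hours. Cheating means poor solo growth plus m(isolate)/m(cooperator) above 1 in mixture.
6. I'll sequence rpoS, lasR and psdR in a subset, matching competitors for psdR because it affects peptide uptake.

NAG is a proxy with an unknown mechanism and a narrow evidence base, so I'll fit the curve only once these checks support the new counts.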